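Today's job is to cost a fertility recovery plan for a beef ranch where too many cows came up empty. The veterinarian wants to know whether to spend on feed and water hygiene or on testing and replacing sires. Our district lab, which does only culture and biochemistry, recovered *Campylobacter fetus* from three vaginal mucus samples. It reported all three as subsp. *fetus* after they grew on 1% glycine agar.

Before budgeting, I have to know whether this infection is venereal. That agar cannot tell me, since subsp. *venerealis*, intermedius included, can withstand as much as 1.1% glycine. Trusting the label could leave carrier sires in service.

I'll request a retest at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, accepting presumptive *fetus* only with clear growth beyond 1.1%. Support for that boundary is thin, so genotyped controls should run alongside. Anything stopping sooner needs genetic typing. Until the answers arrive, sire testing stays in the budget.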